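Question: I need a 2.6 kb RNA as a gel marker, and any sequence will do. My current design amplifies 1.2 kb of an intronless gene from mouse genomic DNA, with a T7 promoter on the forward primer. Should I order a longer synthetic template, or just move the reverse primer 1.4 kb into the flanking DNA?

Best answer: Gaining length from whatever lies downstream can bring in unlabelled signals that stop the enzyme early. On a cloning plasmid, moving the primer could take in the pUC origin, where about half of T7 polymerases can quit, probably at a terminator-like sequence. You would then need more insert or a different template.

That requires a plasmid origin in the transcribed stretch, however, and your flanking DNA is mouse chromosome. There is no pUC origin to avoid, so move the primer and save the money. Amplify the 2.6 kb product, transcribe it, and check its size on a denaturing gel as you would for any new marker.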